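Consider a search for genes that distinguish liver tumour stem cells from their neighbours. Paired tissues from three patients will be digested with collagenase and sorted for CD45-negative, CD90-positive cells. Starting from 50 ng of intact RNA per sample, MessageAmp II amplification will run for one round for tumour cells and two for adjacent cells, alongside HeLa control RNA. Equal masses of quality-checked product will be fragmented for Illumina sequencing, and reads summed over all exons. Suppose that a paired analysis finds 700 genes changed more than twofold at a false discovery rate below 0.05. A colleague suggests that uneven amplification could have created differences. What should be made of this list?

The telling detail is that every tumour sample gets one round of amplification and every adjacent sample gets two. Each round copies RNA from its poly-A end, and the second, which begins with random priming, shortens the product further. Twice-amplified RNA is therefore more concentrated at the 3′ ends of transcripts, and it has passed through sequence-dependent copying biases twice.

That matters when reads are summed over all exons. Long transcripts will tend to lose more of their countable sequence in the adjacent samples and so appear raised in tumour cells, while short or easily amplified ones shift the other way. Such distortions can readily exceed twofold. Loading equal masses does not restore the original proportions, and pairing does not help, because the same bias recurs in all three patients. That consistency actually helps artefacts pass the false discovery threshold. The HeLa control shows that amplification worked, but it could reveal affected genes only if sequenced after both one and two rounds.

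The colleague is right. Some of the 700 genes may truly differ, but cell type and protocol are completely confounded, so the list cannot be read as a tumour stem cell signature. Counting only 3′ reads would reduce the bias without removing it. The comparison should be repeated with the same number of rounds for all samples, and leading candidates confirmed by quantitative RT-PCR on unamplified RNA.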